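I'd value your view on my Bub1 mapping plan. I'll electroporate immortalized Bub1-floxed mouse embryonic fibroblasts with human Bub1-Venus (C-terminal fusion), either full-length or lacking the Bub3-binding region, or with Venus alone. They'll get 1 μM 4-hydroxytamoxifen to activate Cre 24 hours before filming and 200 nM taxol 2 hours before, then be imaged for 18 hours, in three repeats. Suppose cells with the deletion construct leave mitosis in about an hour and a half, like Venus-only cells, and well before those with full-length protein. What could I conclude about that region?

The measured quantity is time in mitosis, which depends on how much functional Bub1 a cell has when taxol challenges its checkpoint. That Bub1 has two possible sources.

The first is the endogenous gene. Cre removes the floxed sequence but leaves existing protein to decay, and a small remnant can support a checkpoint, so 24 hours might be insufficient. However, leftover Bub1 would prolong arrest in every group. Venus-only cells leaving in about 90 minutes, well ahead of rescued cells, show that depletion is sufficient to reveal a difference. Occasional cells that escape recombination would only narrow it.

The second is the plasmid, whose product is human, tagged and required to work with mouse partners. Species mismatch or Venus could impair it, but would have to do so selectively in the deletion construct to explain this result. The full-length protein has the same origin and tag and restores the delay, so that explanation does not hold up.

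The deletion protein could also be degraded or poorly expressed, leaving cells effectively Venus-only. Because Venus is at the C-terminus, fluorescence indicates translation through the whole construct, and comparing cells of similar brightness largely settles abundance. Removing this short motif is unlikely to unfold the separate domains, and a blot would confirm an intact fusion. The protein will most likely be present but left in the cytoplasm, since Bub3 normally brings it to phosphorylated Knl1 at kinetochores. That mislocalization is the expected consequence of losing the region's function.

Provided comparably fluorescent cells are scored, the conclusion is that the Bub3-binding region is required for Bub1 to sustain taxol-induced checkpoint arrest in these fibroblasts, with the deletion giving no detectable rescue. Failed Bub3-dependent kinetochore recruitment is the likeliest mechanism, although the experiment does not separate recruitment from other roles of Bub3 binding or show that the region is sufficient.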